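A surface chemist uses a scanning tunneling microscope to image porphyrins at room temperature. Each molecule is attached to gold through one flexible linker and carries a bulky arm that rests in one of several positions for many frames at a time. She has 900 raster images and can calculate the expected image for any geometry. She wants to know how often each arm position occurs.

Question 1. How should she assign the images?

She should train a classifier and denoiser on images simulated one line at a time, with a fresh random displacement from the starting pose on each line. The targets are the arm position and the clean image, with a loss of cross-entropy plus 100 × mean squared error. Only after classifying should she fit orientation, using the assigned conformer and the denoised image.

Question 2. Why not choose the static calculated image that correlates best?

Her microscope collects lines successively while the molecule swivels on its linker, so the perimeter comes out jagged. Correlation weights all pixels equally, and a wrong conformer that covers the jags can beat the one with the correct arm. This can happen even with a known tip and constrained tilt.

Question 3. How much motion should she simulate, and how can she check the result?

She should cover her roughest images generously, because underestimating motion costs much more than overestimating it. The approach comes from AFM, where experimental support is still slight, so she should test it on distorted images from independent simulations and merge any positions it confuses.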